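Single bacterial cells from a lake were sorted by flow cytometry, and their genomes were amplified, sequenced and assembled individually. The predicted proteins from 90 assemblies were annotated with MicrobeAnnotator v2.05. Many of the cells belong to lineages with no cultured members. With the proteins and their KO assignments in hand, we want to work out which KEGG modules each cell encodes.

The customary calculation counts the module steps covered by reported KOs and divides by the total number of steps. It assumes that every KO passed a meaningful test, and following a call back to its origin shows why that fails.

Whether DNA comes from one cell or a culture, each protein is scored against profiles built from known KO members. A profile's bit score threshold separates members from lookalikes. With very few known members, no threshold is set, and MicrobeAnnotator v2.05 then accepts any match, even at an e-value above 1. Since adding a KO can never lower completeness, these errors push in one direction. A module needing one KO can jump from absent to complete.

The main correction follows directly. Find all KOs lacking numeric thresholds in the metadata of the KOfam release used, and subtract them from every cell's list, whatever their source label.

To readmit one, we must supply the missing test. Its profile's founding sequences are known members, so score them against that profile and require new hits to reach their minimum. An e-value cannot substitute, because it indicates similarity without establishing shared function. Without rescoring, dependent modules remain unassessed.

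Where a threshold T exists, accept scores of at least T. However, T reflects known sequences, so divergent members can miss it. Lowering it invites confusion between related functions, which we limit by demanding agreement. Take unfiltered results, searching again if needed, and collect each unannotated protein's hits with score ≥ 0.5 × T and e-value ≤ 1e-5. Assign a KO only when that set contains exactly one distinct KO.

Finally, recompute completeness using each protein's accepted hit with the lowest e-value. Compare the results before and after each correction, and check decisive calls against alignments, domains and adjacent genes. The rescue cutoffs are not proven optimal, and they cannot recover genes lost during amplification.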